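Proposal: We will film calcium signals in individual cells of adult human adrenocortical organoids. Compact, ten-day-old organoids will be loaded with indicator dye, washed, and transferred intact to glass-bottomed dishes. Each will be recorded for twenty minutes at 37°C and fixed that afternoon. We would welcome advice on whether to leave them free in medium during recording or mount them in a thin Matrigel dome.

Review: Many readers will ask whether gel would impede dye loading, but loading is finished before mounting.

Embedding does give me pause whenever a structure depends on cells coming together, since a matrix probably keeps them from meeting. Dissociated adult adrenocortical cells seeded in Matrigel grow adherently, and most are lost at passaging, which is why these cultures are established in suspension. For that to matter, though, there must be some assembly or passaging still to come. Here there is neither, because the organoids arrive fully formed and are fixed the same day.

Mount them in Matrigel, which will stop them from drifting out of focus. Place each near the glass in a small drop, let it set at 37°C, cover it with warm medium, and record.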